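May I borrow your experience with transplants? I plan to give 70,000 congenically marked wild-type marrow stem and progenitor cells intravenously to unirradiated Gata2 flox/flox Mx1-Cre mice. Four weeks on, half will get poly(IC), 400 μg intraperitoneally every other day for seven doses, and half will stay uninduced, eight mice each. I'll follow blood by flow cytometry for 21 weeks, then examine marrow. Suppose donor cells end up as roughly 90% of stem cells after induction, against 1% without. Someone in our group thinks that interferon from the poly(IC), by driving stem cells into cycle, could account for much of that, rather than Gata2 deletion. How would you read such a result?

The size of the shift sets the test for any explanation. Going from 1% to 90% moves the donor-to-host ratio from about 1:99 to 9:1, a roughly 900-fold change. That requires about ten extra net doublings of donor cells, an equivalent loss of host cells, or some combination.

Interferon does drive stem cells into cycle, and the uninduced group does not control for it. However, the donor cells have been resident for four weeks and have the same interferon receptors as the host, so both populations receive the stimulus. Dosing lasts about two weeks, allowing roughly a few extra divisions, and quiescence largely returns within days of stopping. Shared proliferation or attrition leaves the ratio unchanged. Even a generous threefold donor advantage would yield only about 3% chimerism.

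Gata2 deletion, by contrast, is permanent, confined to the host and removes a factor that stem cells need to survive. Loss of around 99% of host stem cells, followed by roughly tenfold donor expansion into the vacated space, would supply the whole shift. Interferon might hasten the loss of deleted cells, but that effect would still depend on deletion.

The result is best read as replacement of Gata2-deficient host stem cells by wild-type donors, with interferon alone very unlikely to explain much of it. Transplanted Cre-negative floxed littermates given the same poly(IC) would document this and should remain near 1%, or at most a few percent. Absolute marrow counts would show how much donor expansion accompanied the host loss.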